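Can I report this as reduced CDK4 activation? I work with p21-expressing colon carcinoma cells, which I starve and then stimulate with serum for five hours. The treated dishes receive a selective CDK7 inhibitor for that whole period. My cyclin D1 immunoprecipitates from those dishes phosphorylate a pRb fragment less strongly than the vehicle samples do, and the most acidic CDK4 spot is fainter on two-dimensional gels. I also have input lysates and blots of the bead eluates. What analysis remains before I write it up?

Yes, provided that the decrease survives ordinary normalization.

The case in which a cyclin pull-down misleads is short palbociclib treatment of p21-rich cells. That drug binds CDK4 itself, should wash off the beads, and apparently leaves phosphorylated, active complexes free of p21. Cyclin D1 precipitates then keep their activity and T172 phosphorylation despite inhibition in the cell, and the decrease shows up in p21 precipitates. That explanation is an inference from qualitative blots in one line.

You inhibited CDK7, which acts upstream to support T172 phosphorylation. Blocking it lowers that phosphorylation in cyclin pull-downs too. Washing cannot put a missing phosphate back, so your beads retain the effect you want to measure. Proceed as usual:

1. Confirm that the samples started with equal lysate protein and that the kinase reactions and exposures were in the linear range.
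2. Quantify CDK4 and cyclin D1 in each eluate, so that you can distinguish less recovered enzyme from less active enzyme.
3. Subtract the control IgG background from the substrate signal and divide by recovered CDK4. Express this relative to vehicle.
4. Divide the most acidic CDK4 spot, which is the T172-phosphorylated form, by the sum of all CDK4 spots in that sample.
5. Blot the inputs for phospho-T826 pRb and total pRb to see whether the cellular substrate follows the same trend.
6. Repeat with independent cultures, and show recovery beside the normalized values.

If both the phosphorylated fraction and activity per CDK4 are lower, write that CDK7 inhibition reduced the activation of cyclin D1-bound CDK4. If only recovery is lower, report fewer recovered complexes. You do not need a parallel p21 precipitation for either statement, unless you also want to make a claim about the p21-bound pool specifically.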